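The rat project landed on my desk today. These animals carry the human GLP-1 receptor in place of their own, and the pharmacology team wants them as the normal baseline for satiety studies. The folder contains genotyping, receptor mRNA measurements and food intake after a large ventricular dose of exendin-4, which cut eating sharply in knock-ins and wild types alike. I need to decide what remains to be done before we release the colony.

The exendin-4 data rule out complete loss of function. They cannot tell me whether the rats respond properly to modest amounts of their own hormone, because a strong stimulus can push receptors of quite different sensitivity to the same maximum.

I will use native GLP-1, but that alone will not protect me. With human MC4R in mice, even natural α-MSH can look fully effective at around 200 pmol into the ventricle while falling short at around 40 pmol. Those amounts are tentative and will not transfer to my receptor, which may well be normal.

My first job is therefore a wild-type titration in threefold increments. I will take the lowest dose that consistently reduces eating, pair it with five times as much GLP-1, and run both alongside vehicle in knock-ins and littermates. I will express intake relative to each rat's baseline and ask whether genotype interacts with dose.

A gap that closes at the upper dose means reduced sensitivity. If everything sits at the ceiling, I must dilute further before releasing the colony. I will also pull the growth records.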